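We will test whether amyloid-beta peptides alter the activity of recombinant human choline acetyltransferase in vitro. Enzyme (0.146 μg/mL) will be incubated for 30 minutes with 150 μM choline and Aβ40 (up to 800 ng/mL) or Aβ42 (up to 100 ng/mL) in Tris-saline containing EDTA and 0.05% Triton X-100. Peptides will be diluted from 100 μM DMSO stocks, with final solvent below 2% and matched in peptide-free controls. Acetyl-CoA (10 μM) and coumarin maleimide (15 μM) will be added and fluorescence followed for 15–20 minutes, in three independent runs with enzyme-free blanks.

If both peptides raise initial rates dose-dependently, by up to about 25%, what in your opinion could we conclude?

The fluorescence reports thiols reacting with coumarin maleimide, here chiefly coenzyme A released during acetylation of choline. A false increase would need another thiol source or a brighter product. Neither peptide contains cysteine, and at roughly 185 nM Aβ40 and 22 nM Aβ42 they are scarce relative to the dye. A fixed fluorescence contribution would shift the baseline without changing the slope, and peptide-containing enzyme-free blanks would expose any drift.

DMSO can affect enzymes, but the highest peptide dose requires only about 0.2% from the stock, and solvent is matched in the controls. It cannot reasonably account for a dose-dependent 25% difference.

The peptides might instead act as carriers, keeping the roughly 2 nM enzyme from being lost to the plastic. That would be a serious concern in bare buffer. Here, Triton is present at about 500 μg/mL, over 600 times the highest peptide concentration by mass, and already does that job. Without an effect of the peptides on the enzyme, the dose curves should therefore be essentially flat.

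The reasonable conclusion is that both peptides modestly increase choline acetyltransferase activity under these in vitro conditions. If Aβ42 reaches a similar increase over its lower range, it is the more potent by nominal concentration. The result would not establish a binding site, the active aggregation state, a change in substrate affinity versus turnover, or an effect in the brain. A scrambled peptide would be the next test of sequence specificity.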